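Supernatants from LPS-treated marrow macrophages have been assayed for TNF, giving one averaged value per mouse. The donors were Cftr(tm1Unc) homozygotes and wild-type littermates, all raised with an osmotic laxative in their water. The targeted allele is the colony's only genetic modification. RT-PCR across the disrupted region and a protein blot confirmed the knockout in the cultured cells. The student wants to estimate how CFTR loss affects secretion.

A macrophage's total CFTR is the sum of what its own gene and any transgene supply. Knockout removes the first term. In gut-corrected FABP-hCFTR mice the second remains, because their macrophages express the human transgene, so a genotype comparison could miss an effect. Here the targeted allele is the only modification, making the second term zero. The comparison therefore contrasts cells with and without CFTR, and the ordinary analysis applies. Subtract mean wild-type log TNF from mean knockout log TNF, accounting for litter, and exponentiate the difference and its confidence limits to obtain the fold change.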